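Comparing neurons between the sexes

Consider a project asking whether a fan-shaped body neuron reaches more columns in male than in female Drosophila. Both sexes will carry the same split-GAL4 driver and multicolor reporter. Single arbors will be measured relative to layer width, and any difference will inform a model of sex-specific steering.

A shared driver does not guarantee true widths. At least one such line yields partial fan-shaped body arbors, reportedly including types that are complete elsewhere, and any shortening need not affect the sexes equally.

Within each sex, compare any labeled layer-spanning types against an unrelated line, using the same reporter and several brains each. Shortfalls mean target widths may be underestimates. Whatever the outcome, remeasure the target in both sexes with another driver, preferably sharing neither hemidriver.

Meanwhile, model each sex with partial and full coverage. Claim dimorphism only once the difference is independently reproduced.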